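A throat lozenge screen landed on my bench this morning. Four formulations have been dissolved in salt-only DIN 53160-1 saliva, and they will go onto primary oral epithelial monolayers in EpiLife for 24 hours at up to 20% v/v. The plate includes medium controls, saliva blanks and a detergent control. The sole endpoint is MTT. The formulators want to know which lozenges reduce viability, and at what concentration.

Most people would start with a dilution series and express MTT as a percentage of the vehicle control. Is there any reason for me to do more?

There would be if I were measuring inflammation. At these percentages, blank saliva can push IL-8 up by an order of magnitude in this kind of culture while the cells stay fully viable. For cytokine work I would have to select recipe, percentage and model from measured blank responses.

But this request is for MTT alone, and this saliva leaves viability essentially intact at this strength, in this medium and over this time. Extra cytokine in the supernatant doesn't enter my calculation, so the routine design stands.

I'll run the series, subtract cell-free background and calculate viability as 100 times treated absorbance divided by saliva-blank absorbance. As on any plate, I'll check that the blanks sit near medium and that detergent kills the cells. Then I'll fit curves, estimate the concentration that halves viability wherever the data reach it, and report the outcome as a cytotoxicity ranking.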